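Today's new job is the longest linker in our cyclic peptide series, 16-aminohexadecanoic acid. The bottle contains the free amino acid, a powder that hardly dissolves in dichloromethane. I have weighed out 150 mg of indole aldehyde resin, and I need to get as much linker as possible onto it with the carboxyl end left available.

I will use 3:2 acetic acid/methanol with abundant 3 Å sieves. Trimethyl orthoformate sounds more compatible with acid, yet loads roughly threefold less, a tentative figure I can check alongside. Twenty equivalents of linker, dissolved in 7.5 mL of acetic acid, will join the resin, 5 mL of dry methanol and 5 g of sieves. Following 18 hours of shaking at 37 °C, I will remove the sieves, then reduce for 18 hours at room temperature with 30 equivalents of methanolic NaBH3CN, venting hydrogen and any HCN in the hood.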